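Someone preserving ribosome contacts for an antibody assay would naturally assume that a stronger ribosome-stalling drug preserves more. Yet harsh or prolonged treatment can reduce the signal, probably because cells react by halting the start of translation. Holding a living system still can change it.

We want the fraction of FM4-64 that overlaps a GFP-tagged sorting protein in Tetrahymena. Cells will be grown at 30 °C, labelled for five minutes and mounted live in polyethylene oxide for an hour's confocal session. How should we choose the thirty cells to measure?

Here too, the specimen has time to react to its restraint.

| Part | Ribosome assay | Imaging |
|---|---|---|
| Restraint | Stalling drug | Viscous mount |
| Exposure | Dose and duration | Slide age |
| Warning | Stress marker | Large bodies containing vesicles |

Should those bodies hold half the dye and no protein, the score would halve, understating the association. Green signal in them could inflate it.

Immobilized Tetrahymena can develop these apparent multivesicular phagosomes, possibly from stress. They accumulate FM4-64 and increase with time, especially in polyethylene oxide. Whereas the drug is judged for a whole culture, here you judge each cell:

- Set a slide lifetime and rejection rule on a pilot.
- Mount afresh often.
- Search each cell's full depth in the dye channel, with GFP hidden.
- Capture and quantify only cells with few or no such bodies.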